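Tetramer probes are meant to count T cells that recognise a particular antigen, by binding their receptors. In tumours they can miss cells that a cytokine assay still detects, probably because impaired cells have too few receptors, or ones that bind too weakly.

A wall dye is similarly meant to reveal fungal spores lying outside airway cells. But the cells suppress those spores, which stain poorly, probably because they stop germinating. Dim spores are then wrongly scored as engulfed. Both methods assume that an impaired target labels like a healthy one.

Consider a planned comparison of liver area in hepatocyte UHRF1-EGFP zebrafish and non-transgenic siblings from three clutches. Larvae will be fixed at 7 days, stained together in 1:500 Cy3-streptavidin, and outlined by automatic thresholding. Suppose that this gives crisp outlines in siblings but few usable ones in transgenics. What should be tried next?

Here too, detection would fail just where the cells are disturbed. Endogenous biotin, like the receptor or spore wall, must be supplied by the target. These livers stain at 5 days and lose staining by 7, probably because specialised functions decline. Tracing by hand would still exaggerate shrinkage, and discarding blank larvae could eliminate the group.

The next move is to image EGFP, which still reveals these livers. Add a 5-day cohort, when transgenics show both labels, and trace each left lobe separately in each channel. Average ln(EGFP area / Cy3 area) and exponentiate. If this ratio's confidence interval stays near one, with no trend with size, trace transgenics by EGFP and siblings by streptavidin, confirming some older outlines anatomically. If not, measure histological sections.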